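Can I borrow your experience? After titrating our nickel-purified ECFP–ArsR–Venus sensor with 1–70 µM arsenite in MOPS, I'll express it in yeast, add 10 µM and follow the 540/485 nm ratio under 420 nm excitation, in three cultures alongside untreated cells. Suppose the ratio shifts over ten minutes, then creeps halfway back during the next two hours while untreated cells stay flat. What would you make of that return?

The sensor reports arsenite available in the cytosol, which can fall even while the medium stays at 10 µM. Yeast respond to arsenite by restricting entry through Fps1, inducing the exporter Acr3 and increasing glutathione, which binds arsenite and allows Ycf1 to move it into the vacuole. These responses develop over minutes to hours, so rapid entry followed by a slow, partial recovery fits them well.

Could arsenite instead be acting directly on ECFP or Venus? It would have to alter one appreciably at micromolar concentrations, then partly stop doing so. Arsenite is mostly uncharged at cytosolic pH and favours closely spaced thiols, which ArsR provides and the fluorescent proteins do not present. Collisional quenching would need far higher concentrations, especially with buried chromophores. I would put that explanation well down the list.

Optical or physiological drift deserves a thought too. Your flat untreated cells argue against bleaching, settling and nutrient depletion. They don't exclude an arsenite-induced pH change affecting Venus, but 10 µM is a mild exposure for yeast and Venus is fairly insensitive near neutral pH, so this would require a substantial acidification that I wouldn't expect. A binding-deficient sensor would check both this and any direct effect on the fluorophores.

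I would read the return as a real fall in available cytosolic arsenite as the cells adapt, most likely with a large contribution from Acr3 export, provided your strain has functional ACR3. Halfway back in ratio needn't mean half the concentration, because binding saturates and the MOPS calibration won't transfer exactly to cytoplasm. To identify the cause, repeat the time course in an acr3 deletion, where I would expect the initial shift to persist or grow and the return to weaken. Any remaining recovery would point towards glutathione binding, vacuolar sequestration or reduced entry.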